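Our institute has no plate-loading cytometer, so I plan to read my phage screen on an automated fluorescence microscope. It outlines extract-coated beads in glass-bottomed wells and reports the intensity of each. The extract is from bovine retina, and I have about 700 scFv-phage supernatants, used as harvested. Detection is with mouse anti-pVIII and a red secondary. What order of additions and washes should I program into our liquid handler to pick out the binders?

Program the anti-pVIII addition before any aspiration. A microscope, like a cytometer, cannot distinguish specifically bound phage from stuck ones, so the standard wash-first routine can reward wells simply for containing more phage. When free phage remain, they probably divert excess antibody from the stuck ones, while binders can still stand out.

Have the robot combine beads and supernatant, and hold the plates overnight at 4°C. Dispense primary into that mixture to 1 µg/mL and shake for one hour at room temperature. Then collect the beads, aspirate and wash once with PBS. Stain with about 4 µg/mL secondary, and rinse it away before imaging.

This order isn't established for imaging or other bead types, so write a second program with an early wash. Run scFv-free phage across 10^8 to 10^10/mL through both, and keep the one whose background drifts and scatters least. A known binder will reveal whether the signal remains bright enough for your camera.

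Provisionally flag wells whose geometric mean bead intensity reaches twice the control average. Titre and sequence those, then confirm on retina sections.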